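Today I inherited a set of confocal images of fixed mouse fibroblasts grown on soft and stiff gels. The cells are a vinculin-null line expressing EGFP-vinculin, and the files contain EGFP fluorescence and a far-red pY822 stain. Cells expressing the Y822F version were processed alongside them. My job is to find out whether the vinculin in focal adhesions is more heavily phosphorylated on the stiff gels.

I would normally mask on total vinculin and divide phospho-intensity by total intensity, an approach that breaks down if the total channel cannot see the phosphorylated molecules. Fixed developing mouse heart is such a case, since V9131 and V4505 leave its cytoplasmic pY822 puncta unlabeled, perhaps because their epitopes are hidden.

My total channel, however, is the fluorescence of EGFP fused to the protein, and these cells have no untagged vinculin. Detection does not depend on a monoclonal reaching its epitope, so both phosphorylated and unphosphorylated molecules contribute. I can use the ordinary analysis.

I will segment adhesions on EGFP, subtract local background from both channels, and exclude saturated pixels. The Y822F cells will show me how much far-red signal is nonspecific. For each cell, I will divide summed adhesion pY822 by summed adhesion EGFP, then compare gels imaged at identical settings, using independent cultures as replicates. I will call the result relative phosphorylation, because the two channels have different brightness per molecule.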